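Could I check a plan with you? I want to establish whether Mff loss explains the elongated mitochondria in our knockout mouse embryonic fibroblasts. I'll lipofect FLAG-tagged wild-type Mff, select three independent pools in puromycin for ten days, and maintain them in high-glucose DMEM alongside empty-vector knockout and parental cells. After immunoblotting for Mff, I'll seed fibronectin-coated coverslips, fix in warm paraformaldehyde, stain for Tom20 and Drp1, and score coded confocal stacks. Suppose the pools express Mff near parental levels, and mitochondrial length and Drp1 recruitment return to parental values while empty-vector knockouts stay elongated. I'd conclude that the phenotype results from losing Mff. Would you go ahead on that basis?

What could shorten these mitochondria if Mff loss were not the reason they were long? Tom20 staining shows their outline, which also changes with stress, so lipofection, puromycin and high glucose all come to mind. However, the empty-vector knockouts share those exposures and stay elongated. Fixation can fragment mitochondria too, but warm paraformaldehyde limits that, and it should affect all groups alike.

My more serious thought is that excess Mff can drive fission by itself, potentially masking elongation caused by an unrelated mutation. Expression near parental levels weighs strongly against that. An immunoblot does average over a pool, so a few high expressers could hide among many negative cells. Yet that should give a mixture of fragmented and elongated networks, rather than a return to parental morphology in three independent pools. If an off-target edit or clonal quirk were responsible, I would expect elongation to persist when normal amounts of Mff were restored.

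I also wonder whether abundant cytosolic Drp1 could overlap Tom20 by chance and look recruited. Confocal sectioning reduces that problem, and the empty-vector cells show what overlap looks like without Mff. Recruitment and length also recover together, as expected when a Drp1 receptor is replaced. The FLAG tag or choice of splice isoform could impair function, but those would mainly be explanations for a failed rescue. Other Drp1 receptors may contribute to fission without changing the inference.

I would go ahead as planned. With the results you describe, I would be confident that Mff loss explains the elongation in these fibroblasts, and I see only a small risk that handling, overexpression or a background mutation is misleading you.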